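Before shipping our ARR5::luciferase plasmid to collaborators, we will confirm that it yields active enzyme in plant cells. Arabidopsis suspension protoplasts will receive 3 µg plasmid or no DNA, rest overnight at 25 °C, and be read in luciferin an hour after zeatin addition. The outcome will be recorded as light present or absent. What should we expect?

Review. Output made ahead of a stimulus can obscure the response to it. With this reporter, a night's delay raises basal light and masks most cytokinin induction, probably by letting luciferase accumulate. Inhibition assays therefore start at about six hours, and include ARR2 to strengthen the response.

Such masking may well occur here, but it matters only if induced light must be separated from basal light. The authors ask merely whether active enzyme is made, and light from either source answers that. Cells without the plasmid make no luciferase.

A working plasmid should give luminescence clearly above the no-DNA wells. The overnight test can proceed as written.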